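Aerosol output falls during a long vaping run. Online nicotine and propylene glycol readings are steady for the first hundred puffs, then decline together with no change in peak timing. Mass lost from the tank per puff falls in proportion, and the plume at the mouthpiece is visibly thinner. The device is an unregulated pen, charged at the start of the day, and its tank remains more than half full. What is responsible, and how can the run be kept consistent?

The battery is almost certainly running down. In an unregulated pen, coil power follows voltage squared, so a fall from 4.2 to 3.6 V costs about a quarter of the power. The lower mass loss and thinner plume confirm that the device is producing less aerosol.

To check, fit a fully charged battery to the same tank and coil and weigh the loss over ten to twenty puffs. If output does not recover, replace the coil, since fouling or poor wicking is the next most likely cause.

For consistent runs, use a regulated device at fixed wattage, or power the atomiser through an adapter from a bench supply set to the pen's initial voltage under load. If the pen itself is the product under test, rotate charged batteries about every 75 puffs, comfortably before the decline begins. Keep the tank topped up and the puff regime fixed, typically 55 mL over three seconds every thirty seconds, because lengthening puffs to compensate changes the heating conditions.

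Weigh the tank every 25 puffs and investigate any block more than about 10% below the starting value. For the data already collected, expressing yields per milligram of liquid consumed should make early and late nicotine results comparable.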